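Does a signal tell you where a label started? A tracer injected into the mouse cerebellar nuclei can reach a neighbouring group of neurons, probably by flowing along a fibre tract. Those neurons then mark their own targets, and the cerebellum is credited with their connections.

Likewise, prolonged illumination damages stained mitochondria, which release dye that goes on shining in another compartment, the endoplasmic reticulum. Total brightness then overstates what the mitochondria retain. The routes differ, but both labels remain convincing after they have strayed.

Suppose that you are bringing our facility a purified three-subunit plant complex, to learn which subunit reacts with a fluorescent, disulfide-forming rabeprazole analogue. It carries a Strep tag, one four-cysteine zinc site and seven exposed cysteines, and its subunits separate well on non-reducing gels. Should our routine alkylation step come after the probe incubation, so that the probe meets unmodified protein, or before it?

We recommend before, because this label may also stray. Your zinc site corresponds to the mitochondrion, and your exposed cysteines to the reticulum. Free thiols can attack the probe's disulfide, releasing it or taking it over. We would suspect a weakened target band, and a partner falsely added to your map.

You can block this route chemically. N-ethylmaleimide (NEM) caps free thiols, while zinc-bound cysteines largely resist it and still capture the probe. Evidence for this is narrow, so compare 0, 1, 10 and 50 mM NEM on your plant complex. Pretreat for 10 minutes at room temperature, without reductants or chelators. Leave the NEM in, add probe to 1 µM for 2.5 minutes, and go straight into non-reducing sample buffer. Adopt the lowest concentration that gives sharp, selective labelling.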